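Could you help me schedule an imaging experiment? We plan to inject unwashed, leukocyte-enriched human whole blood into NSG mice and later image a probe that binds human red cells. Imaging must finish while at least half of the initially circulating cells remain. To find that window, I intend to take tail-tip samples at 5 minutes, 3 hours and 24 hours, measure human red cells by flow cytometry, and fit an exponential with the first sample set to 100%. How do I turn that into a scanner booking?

Change the product before you book. With this blood in NSG mice, human red cell frequencies in tail samples can rise for 2–4 hours. Your 3-hour value could exceed 100%, and the fitted window would be misleading. Sequestered cells may return, or the first bleed may undercount them, but the cause is unsettled. Bleeding earlier is not an established cure.

1. Use leukoreduced packed red cells for both the timing run and the imaging. They decline without rebound, and 7.58 × 10^8 cells in 200 µl is a workable dose. You lose the platelet and leukocyte readouts, which your question does not need.

2. Keep the dose identical throughout. Halving it can cut early frequencies more than fourfold, and normalizing will not remove the later differences.

3. Bleed at 2, 5, 30, 120 and 240 minutes, and at 24 hours. Fix the baseline at 2 minutes, since you care about the initially circulating cells and frequencies peak at about 1–3 minutes. By 5 minutes, some human cells have already left the circulation.

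4. If you also need to know about loss before that baseline, add 20 µl of washed UBI-GFP mouse red cells per 200 µl of packed cells. Compare the human-to-tracer ratio before and after injection. A drop reveals selective loss, although it is not an established measure of absolute recovery.

5. For each mouse, calculate relative survival as 100 × frequency at that time ÷ frequency at 2 minutes. Plot the raw frequencies beside it, because they show how much target the probe has.

6. Confirm that the curves only fall, and find the two bleeds between which each crosses 50%. Do not fit a half-life from a baseline that later values exceed.

Book the scan to finish by the last sampled time at which all the packed cell curves remain above 50%.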